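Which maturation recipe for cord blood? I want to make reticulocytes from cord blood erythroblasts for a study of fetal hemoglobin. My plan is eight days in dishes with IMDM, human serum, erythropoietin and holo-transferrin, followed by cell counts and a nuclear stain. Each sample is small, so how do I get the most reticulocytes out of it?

Try human plasma-like medium (HPLM) alongside IMDM, because tuning supplements alone overlooks the base. For erythroblasts from adult blood mononuclear cells, HPLM gives more cells and about twice the day 8 enucleation. It supports cord blood erythroblasts too, though its superiority there isn't established.

Split one sample at equal density. Give both media 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin, refreshing on days 3 and 6. On day 8, multiply cell count by enucleated fraction. Adopt HPLM if it yields more and other donors confirm that.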